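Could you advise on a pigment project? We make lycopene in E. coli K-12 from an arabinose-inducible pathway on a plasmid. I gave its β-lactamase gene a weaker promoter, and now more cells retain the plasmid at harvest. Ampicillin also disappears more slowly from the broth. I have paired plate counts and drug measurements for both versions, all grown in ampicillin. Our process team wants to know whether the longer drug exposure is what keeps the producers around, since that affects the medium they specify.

Find out whether the advantage survives with no ampicillin before they settle the recipe. Your edit also reduced how much enzyme the cells must make, and more runs in the present medium cannot separate that saving from selection.

Grow each version with and without ampicillin, each with and without arabinose. Plate at induction, every few hours, and the next morning. Use selective agar that kills the empty host but fully recovers the weak-promoter strain, and divide its counts by those on plain agar. Then calculate new minus old retention in each medium.

If the gains match, the improvement does not depend on the drug, and reduced burden is the probable cause. If the gain falls without ampicillin, selection contributes. Check this against direct measurements of how long the broth stays inhibitory to the host.

Burden is my leading hypothesis, even beside a costly pathway. However, the evidence comes from reduced marker translation in T7 protein expression, and burden is only inferred there. Your drug-free flasks will show whether a promoter change in a pigment strain behaves similarly.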